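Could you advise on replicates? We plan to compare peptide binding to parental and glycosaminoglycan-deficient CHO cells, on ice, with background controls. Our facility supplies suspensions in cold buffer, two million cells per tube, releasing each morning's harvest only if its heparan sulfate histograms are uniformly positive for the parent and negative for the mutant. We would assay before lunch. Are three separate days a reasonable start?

Your replicates may all descend from one continuously grown stock, and if cells lacking the intended trait spread through it unseen, repetition just repeats the error. Yeast editing with certain plasmids suffers similarly: the biggest colonies are often unedited, probably because cells that discard the cutting machinery grow faster.

Even young stocks of deficient CHO cells can be overrun by heparan sulfate producers within weeks, erasing a binding difference and calling for subcloning. But that requires producers in the assayed sample, and your facility's release rule excludes such a mixture, cell by cell, on the day.

Go ahead with three days, pairing the lines within each. Equal binding above background would support heparan sulfate independence under your conditions.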